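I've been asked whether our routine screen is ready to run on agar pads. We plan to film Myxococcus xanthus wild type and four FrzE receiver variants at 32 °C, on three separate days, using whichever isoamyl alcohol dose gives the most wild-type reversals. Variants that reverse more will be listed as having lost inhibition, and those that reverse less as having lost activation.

My hesitation is that the scoring treats an event rate as a gauge of signal, even with the input at maximum and a negative control possibly gone. Repeated switching can fail at either extreme of drive. A low count alone can't tell me which extreme I'm at.

On carboxymethylcellulose, mutants in this inhibitory domain reverse unusually often at low doses, yet almost never at the wild-type plateau, probably because they over-signal. I don't know that agar will give the same result. If it does, we would file the variants that had lost inhibition under lost activation.

So the plan isn't ready until it allows for a phenotype that changes direction with dose. I'll run every strain, plus a kinase null, from zero through the plateau measured on our pads. I'll space doses tightly around half the plateau dose, since the crossover near 0.075% on carboxymethylcellulose may not transfer. Any variant whose rate collapses will also get a deletion of the amplifier FrzZ. If weakening the pathway brings reversals back, I'll list that variant as probably over-signaling.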